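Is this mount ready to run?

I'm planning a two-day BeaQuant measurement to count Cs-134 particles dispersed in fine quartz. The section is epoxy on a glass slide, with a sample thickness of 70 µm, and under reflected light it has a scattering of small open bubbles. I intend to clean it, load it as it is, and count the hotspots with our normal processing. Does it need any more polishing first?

No, it is ready, because it is only 70 µm thick.

Bubbles are a concern in much thicker epoxy sections, such as those around 700 µm. There, surface air pockets produce weak hotspots that can be mistaken for particles, with counts that tend to go up for some hours before reaching a steady level. The remedy is to bring the section below roughly 100 µm. That isn't an exact cutoff, but yours is comfortably under it, in the range where pockets give almost no false hotspots even if you can see them under the microscope.

Further grinding would gain you next to nothing, and it could pluck out or wear away the particles you want to count. You also don't need the special comparison of pockets, particles and blank resin that a thick mount calls for.

Dust and electronic noise can turn up at any thickness, so keep the cleaning step and your ordinary screening for spots that fade during the measurement. Load the section as it is and count the particles as you planned.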